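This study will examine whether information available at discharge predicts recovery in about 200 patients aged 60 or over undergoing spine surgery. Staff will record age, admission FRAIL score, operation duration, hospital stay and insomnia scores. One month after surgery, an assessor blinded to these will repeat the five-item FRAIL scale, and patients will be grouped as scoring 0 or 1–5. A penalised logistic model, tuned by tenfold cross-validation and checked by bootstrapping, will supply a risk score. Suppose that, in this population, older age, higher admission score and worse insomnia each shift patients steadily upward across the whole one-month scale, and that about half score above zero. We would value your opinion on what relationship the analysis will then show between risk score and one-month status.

Picture the one-month scale as a ladder from 0 to 5, with our cut just above the bottom rung. Could merging pre-frail and frail patients manufacture an association? For the merger to mislead us, the predictors would have to act inconsistently, perhaps favouring pre-frailty while making frailty less likely. We have stipulated that all three move patients upward throughout, so the chance of scoring at least 1 and the chance of scoring at least 3 both rise. Merging loses information about severity but preserves the direction.

Next we check whether we run short of information. We have about 100 patients on each side for five or so predictors, roughly 20 per predictor, which is reasonable for a penalised model. Probabilities may flatten near certainty in patients already frail on admission, but an even split leaves plenty of room for a gradient.

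We should therefore see higher risk scores accompanying a steadily greater probability of scoring 1–5 at one month, with age, admission score and insomnia contributing positively. The bootstrap-corrected AUC should exceed 0.5, by an amount that depends on the strength of those effects. The association is real and should also appear with three categories, although this model specifically predicts being pre-frail or frail versus robust.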